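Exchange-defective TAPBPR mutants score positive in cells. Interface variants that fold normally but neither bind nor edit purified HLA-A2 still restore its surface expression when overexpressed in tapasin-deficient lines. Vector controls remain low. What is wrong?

Probably nothing is wrong with the mutants. If they carry the native transmembrane domain and tail, surface HLA-A2 rescue is not a specific assay for editing. That form stays largely in the ER and Golgi, where even the TN6 interface mutant rescues, probably by chaperoning nascent A2. Failure to bind purified, folded A2 doesn't exclude binding to those intermediates.

Overexpression is the next explanation, and both may apply. High concentrations in a shared membrane can drive interactions too weak to detect in solution. An indirect effect of loading the ER with protein is less likely, but empty vector doesn't control for it.

First, fuse the luminal domain to the HLA-G transmembrane domain, so TAPBPR reaches the surface and rescue depends on engaging folded A2. Run wild type, TN6 and your mutants in both formats, checking total and surface TAPBPR. In the chimera, wild type should rescue while TN6 stays near vector.

If chimeric TN6 still rescues, don't read the signal as editing. Titrate wild type and two mutants over a 100-fold range, ideally with a weak or inducible promoter, and compare A2 at matched TAPBPR levels. Include a misfolded variant and an unrelated ER membrane protein. If the interface mutants fall behind at low expression, the assay was saturated and you can work at that dose. If they track wild type throughout while the controls stay low, chaperoning without editing is the best explanation. If the controls also rescue, suspect a nonspecific effect.

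To score editing directly in cells, use the chimera and measure loading of a fluorescent A2 peptide, starting around 10 to 100 nM for 15 to 30 minutes at 37 °C. Normalize to surface TAPBPR and A2. Until then, describe the cell result as rescue and base editing claims on the purified assay.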